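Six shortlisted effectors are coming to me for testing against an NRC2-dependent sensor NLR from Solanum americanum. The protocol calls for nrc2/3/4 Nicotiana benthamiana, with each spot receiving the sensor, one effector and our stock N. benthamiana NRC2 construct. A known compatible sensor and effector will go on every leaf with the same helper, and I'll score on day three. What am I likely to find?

Getting three constructs into the same cells is the familiar worry, but the known pair will show whether delivery works. I'm more interested in where the pieces come from, since the detector and the protein it instructs belong to different species. Nothing has selected such a pair to remain off together, so it may give an output with no input.

The knockout makes the design look clean, yet our stock construct puts a host helper straight back. If my sensor triggers it, all six spots will die, the positive control will look perfect, and I'll seem to have six hits. I can't tell beforehand whether this sensor will do so.

What is known is that a transferred sensor can activate N. benthamiana NRC2 without effector, including when that helper is added back to the knockout. A gentler promoter may not rescue it. I'll clone S. americanum NRC2 under 35S and pilot both helpers, each alone, with my sensor, and with the known pair. If the donor version proves quiet and functional, it goes into every knockout test spot with sensor and effector. I'll count a hit only where sensor plus helper stays green and an unrelated sensor gives no death with that effector.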